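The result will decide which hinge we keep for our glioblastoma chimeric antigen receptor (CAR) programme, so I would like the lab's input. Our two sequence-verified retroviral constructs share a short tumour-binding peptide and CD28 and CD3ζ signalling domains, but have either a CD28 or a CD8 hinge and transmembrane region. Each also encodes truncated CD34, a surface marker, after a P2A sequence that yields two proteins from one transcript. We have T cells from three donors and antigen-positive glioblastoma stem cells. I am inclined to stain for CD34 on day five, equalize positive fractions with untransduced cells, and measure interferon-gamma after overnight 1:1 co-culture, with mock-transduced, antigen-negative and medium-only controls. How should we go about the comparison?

Matching CD34-positive fractions gives us equal numbers of transduced cells, so the first question is how closely that tracks working receptor. P2A separation is incomplete, but if a tenth of the product stays fused, we lose roughly a tenth of the free CAR in both constructs. That is unlikely to reverse a ranking. The untransduced cells we add are not wholly silent either, since some will recognize mismatched tumour cells. Overnight they have little time to multiply, and the mock control measures their contribution.

The larger gap opens after translation. CD34 and the CAR are made together, but then fold, travel and turn over separately. Hinge and transmembrane regions influence those steps, and they are exactly what we have changed. Two cultures could therefore look identical for CD34 while displaying quite different amounts of binding peptide. Because activation has a threshold, a modest shortfall could become a large interferon-gamma difference. We might reject a hinge for poor signalling when it has a correctable expression problem, and all three donors would repeat the error.

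We also cannot assume that the receptors are quiet without antigen. The CD28 transmembrane region can pair with endogenous CD28, and either construct might signal weakly at rest. Our medium-only and antigen-negative wells will catch overt secretion, but a low signal sustained for weeks can erode function without showing there. Small differences in recovery also compound, as a 20% disadvantage per tumour encounter leaves about half as many effective cells after three. The stronger overnight secretor could thus be the poorer lasting killer.

Let us keep the proposed assay and make two additions. We should stain surface CAR alongside CD34, using a reagent against the shared peptide, and run three or four rounds of tumour rechallenge, counting surviving targets. Unequal display is a substantial risk, while a reversed ranking over time is less certain. The hinge to keep is the one that sustains killing across donors, with the stain showing whether expression explains its advantage.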